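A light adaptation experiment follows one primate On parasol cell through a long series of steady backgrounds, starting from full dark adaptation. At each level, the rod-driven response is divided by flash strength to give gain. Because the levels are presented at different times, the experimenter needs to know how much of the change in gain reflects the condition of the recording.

Write measured gain schematically as H × A × S, representing recording health, background adaptation and the fraction surviving nonlinear suppression. In darkness, S varies with flash strength and keeps gain slightly below maximum. It apparently rises after exposure, even without appreciable bleaching. Two dark blocks thus give the ratio (H₂/H₁)(S₂/S₁), in which rising S can conceal falling H.

Dim light relieves suppression, making S approximately one and leaving H₂/H₁. Therefore, finish dark measurements before any background, then track health by repeating fixed flashes on 0.05 isomerizations per rod per second between test levels.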